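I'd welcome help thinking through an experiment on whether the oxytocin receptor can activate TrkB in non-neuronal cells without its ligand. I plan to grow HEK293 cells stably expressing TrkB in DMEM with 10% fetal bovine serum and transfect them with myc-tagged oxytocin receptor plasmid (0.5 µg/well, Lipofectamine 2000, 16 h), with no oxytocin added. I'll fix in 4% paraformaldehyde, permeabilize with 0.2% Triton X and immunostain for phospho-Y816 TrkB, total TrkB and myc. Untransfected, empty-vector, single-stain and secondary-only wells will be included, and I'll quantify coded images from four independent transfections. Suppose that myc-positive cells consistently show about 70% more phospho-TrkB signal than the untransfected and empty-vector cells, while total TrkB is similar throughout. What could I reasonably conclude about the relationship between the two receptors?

Serum is the first ingredient that might do more than intended, because it could supply oxytocin or neurotrophins. Any oxytocin would probably be at picomolar levels or below after tenfold dilution, and would be degraded further during incubation, whereas the receptor's affinity is around nanomolar. Occupancy should be very low, making hidden oxytocin an unlikely source of a 70% increase. Serum neurotrophins and growth factors reach every well, so they could set the baseline but would not by themselves single out myc-positive cells.

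Lipofectamine and plasmid DNA can stress cells and alter kinase signalling, but the empty-vector wells share that exposure and match the untransfected baseline. They do not reproduce the burden of making a membrane protein, which might crowd TrkB into intracellular compartments and encourage autophosphorylation. Unchanged total TrkB excludes simple accumulation, though not redistribution. That would still be a real effect on TrkB, and an unrelated receptor expressed at a similar level would show how specific it is.

Paraformaldehyde and Triton act alike on all the cells, and the single-stain and secondary-only wells address bleed-through and nonspecific secondary binding. The phospho-antibody could recognise similar phosphotyrosine sites on other proteins, but with TrkB stably overexpressed, its intended target is the likeliest source of signal. Loss of the increase with a Trk inhibitor would confirm this.

The reasonable conclusion is that oxytocin receptor expression increases TrkB phosphorylation at Y816 in HEK293 cells without added oxytocin or neurotrophin, and without increasing TrkB abundance. This supports cross-talk between the receptors outside neurons and is consistent with ligand-independent transactivation. It would not establish physical association, distinguish constitutive receptor signalling from an indirect route, or show that the effect occurs at native expression levels.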